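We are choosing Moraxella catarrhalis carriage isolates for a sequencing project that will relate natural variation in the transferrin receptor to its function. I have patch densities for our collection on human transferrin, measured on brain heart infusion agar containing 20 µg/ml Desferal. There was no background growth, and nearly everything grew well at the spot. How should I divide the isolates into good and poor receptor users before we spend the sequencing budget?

The usual approach is to rank the existing densities, but at this chelator level an isolate with no working receptor can rank as fully functional. Other uptake routes can support a patch despite a clean background, so your sequence comparison would inherit false labels.

Recalibrate before grouping. Titrate Desferal from 10 to 50 µg/ml with a reference strain and its tbpA knockout, and find where only the reference grows strongly. Rescreen comfortably above the lower boundary, including the knockout in every batch. If you cannot obtain it, begin at 50 µg/ml and label receptor dependence unverified.

For each plate, use 100 µl of log-phase culture at OD600 0.05 and a 5 µl spot of 50 mg/ml iron-loaded transferrin, plus buffer and non-host transferrin controls. Harvest patches into 1 ml of buffered saline and rank mean OD600 over five or six replicates.

Retest poor growers at the low end of the valid range and on separately calibrated lactoferrin, because defects in CopB can mimic receptor loss at high Desferal. Thresholds may differ between isolates, so verify key ones with their own receptor knockouts.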